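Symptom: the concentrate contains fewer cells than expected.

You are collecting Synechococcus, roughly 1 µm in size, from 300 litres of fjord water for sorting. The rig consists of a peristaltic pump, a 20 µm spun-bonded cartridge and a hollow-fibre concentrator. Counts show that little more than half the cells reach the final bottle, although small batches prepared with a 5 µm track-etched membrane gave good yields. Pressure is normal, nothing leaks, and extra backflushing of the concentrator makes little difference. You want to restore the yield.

Likely cause: The cartridge is holding cells within its fibres. Its rating tells you what it stops, with no assurance that smaller particles get through. A pleated version at 20 µm can still lose about a third.

Remedy: Fit 35 µm pleated polypropylene, which can match the membrane's yield, and verify it.

1. Run culture diluted in seawater medium through the assembled rig at normal flow, replicating both the new cartridge and the membrane.
2. Use cytometer counts to find recovery: (final concentration × final volume) / (starting concentration × starting volume).
3. Divide the cartridge value by the membrane value. A ratio near one clears the cartridge, while a clearly lower ratio calls for a coarser grade. If both recoveries are poor, inspect the shared equipment.
4. Recheck with 300 litres of fjord water, because trapped material can alter retention.

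Limits: Few products have been checked, so buy only a handful at first. More unwanted plankton will pass, and you will need the sorting step to obtain a pure population.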